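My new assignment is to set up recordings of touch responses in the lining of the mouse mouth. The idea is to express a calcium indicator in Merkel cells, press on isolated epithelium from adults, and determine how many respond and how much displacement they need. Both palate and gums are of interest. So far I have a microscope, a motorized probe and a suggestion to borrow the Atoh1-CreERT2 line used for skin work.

Everything depends on whether a fluorescent cell is really a Merkel cell, and a good reputation in skin does not settle that. In the mouth, the suggested line can label far more non-Merkel cells than Merkel cells. Since those neighbors are also pressure sensitive, I would get convincing traces with no obvious sign of error.

First, then, I'll choose VGLUT3-Cre with GCaMP6f, remembering that it reaches some sensory neurons. In gingiva I'll take only clustered cells, because most scattered ones lack the Merkel marker K8.

Second, I'll test the cross by staining whole mounts from each region for GFP and K8. The share of GFP cells that have K8 is my specificity, and the share of K8 cells that have GFP is my coverage. Areas will do where outlines are unclear. Poor coverage costs me cells, whereas poor specificity costs me the conclusion. The case against Atoh1-CreERT2 rests on little data, so I could still use it if it stained cleanly.

Third, I'll peel the epithelium after dispase at room temperature, allowing 1–1.5 hours for palate and 2–3 for gingiva. From palate I want the flat part behind the rugae. Each sheet will sit basal side against the coverslip of an inverted microscope, beneath a millimeter or so of 1.5–2% low-melting agarose.

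Fourth, I'll advance a flat probe in growing steps spanning 100–500 µm, holding for about a second and resting for 45–90 seconds.

Fifth, I'll register the movies, discard unfocused frames, remove background and express each 9–12 µm cell body's signal relative to its baseline as (F − F0)/F0. I won't include shapeless patches or cells that fail to recover.

Last, I'll add 75 mM KCl. Almost every Merkel cell should light up, and if they do, a low mechanical response rate needn't mean that the preparation is dying.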